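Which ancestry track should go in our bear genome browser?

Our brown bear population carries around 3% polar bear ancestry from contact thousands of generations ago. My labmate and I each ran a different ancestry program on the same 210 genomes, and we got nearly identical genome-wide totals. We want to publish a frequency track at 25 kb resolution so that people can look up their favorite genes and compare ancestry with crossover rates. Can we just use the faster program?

Such tracks come from programs recognizing runs of donor alleles that meiosis has been shortening ever since contact. By now many runs are too short to recognize, and a run overlooked in all its carriers stays absent however many bears you average. Matching totals can therefore hide maps that barely agree over tens or hundreds of kilobases. Close agreement may take several megabases.

Keep both programs and measure this, since the evidence is too narrow to give a cutoff for bears. Export mean posteriors and calls at a few thresholds onto one regular grid. Run a maximal overlap Haar wavelet transform on each chromosome, which separates the scales that ordinary bins blend. For two tracks' coefficients a and b, calculate mean(ab)/√[mean(a²)mean(b²)] at each scale. Use chromosome lengths as weights and drop one chromosome at a time for jackknife errors. Advertise only the resolution where agreement is strong.

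Also warn users that low crossover rates leave longer, more visible runs. Depending on program and threshold, that can make ancestry correlate negatively with recombination and look beneficial.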